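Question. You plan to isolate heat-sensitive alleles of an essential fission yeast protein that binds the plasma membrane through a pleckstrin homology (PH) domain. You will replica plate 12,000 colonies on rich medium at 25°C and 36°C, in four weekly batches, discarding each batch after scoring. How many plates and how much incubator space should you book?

Model answer. The count depends on whether one severe condition can represent all milder ones. A stress also provokes responses, and these may support the very function it weakens, so a defect can appear at moderate stress and vanish at higher stress. Here, any allele that recovered at 36°C would be scored as normal and thrown away.

This is only a suspicion in fission yeast, but several full-length budding yeast boi1 mutants fail at 35°C and grow at 37°C, possibly because heat raises the lipid PI(4,5)P2 and assists a weakened PH domain. They must be screened at 35°C.

I would therefore book a third incubator, at about 34°C. At 300 colonies per plate, each batch needs ten masters and thirty replicas. I would measure shelf temperatures, keep colonies that grow at 25°C but fail at either warmer setting, and reserve a fifth week for serial dilutions across the range.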